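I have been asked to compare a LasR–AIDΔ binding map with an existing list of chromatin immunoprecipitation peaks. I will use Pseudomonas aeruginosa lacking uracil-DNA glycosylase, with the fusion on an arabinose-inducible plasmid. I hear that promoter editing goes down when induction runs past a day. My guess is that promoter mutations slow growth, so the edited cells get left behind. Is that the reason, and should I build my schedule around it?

I need to separate the effect from my explanation. The effect is real in this very system: bulk editing at several promoters tops out near 24 h and is lower with more induction and passaging. My explanation is only a candidate. It could also be that the fusion is expensive to make, so that cells producing little of it, and carrying fewer edits, take over. Neither has been shown to be the cause.

Fortunately, the schedule is the same whichever is right. A late harvest would weaken my signal and could make the two maps seem to agree less than they should.

Even at the peak, genome sequencing misses some known targets, so I won't dismiss an immunoprecipitation peak just because it has no edits.

I will induce at an OD600 of 1.0 in selective LB with 0.4% arabinose and 20 μM 3OC12-HSL, shaking at 37 °C. After 12 h I will dilute fivefold into fresh inducing medium, and at 24 h I will pellet the cells for the comparison.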